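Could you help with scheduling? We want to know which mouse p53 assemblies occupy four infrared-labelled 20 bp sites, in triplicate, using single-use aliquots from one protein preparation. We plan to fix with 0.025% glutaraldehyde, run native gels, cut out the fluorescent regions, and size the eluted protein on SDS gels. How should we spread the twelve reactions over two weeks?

Variation between protein batches would be the usual concern, but your aliquots all come from one preparation.

What strikes me is that most of the labour goes into working around a presumed loss of signal. Harsh processing often leaves enough attached material to detect. Ubiquitin's fragile link to cysteine, for instance, is supposed to perish during preparation for mass spectrometry, yet with abundant sample and no reducing agent enough persists for identification.

Your presumed casualty is the DNA in SDS. By writing it off, you would spend days on slices that may each contain several assemblies.

Short duplexes actually travel with lightly fixed p53 through cold SDS gels, even though glutaraldehyde reacts poorly with them. Nobody knows how they are held. Schedule three independent runs, each containing all four sites, protein alone and a binding-defective mutant. Bind for 15 minutes at 25°C, fix for 20, and load unheated on a 4–12% MOPS SDS gel. Allow about 3.5 hours at 150 V and 4°C. Scan the dye, stain the protein, and read size and DNA carriage from the overlay.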